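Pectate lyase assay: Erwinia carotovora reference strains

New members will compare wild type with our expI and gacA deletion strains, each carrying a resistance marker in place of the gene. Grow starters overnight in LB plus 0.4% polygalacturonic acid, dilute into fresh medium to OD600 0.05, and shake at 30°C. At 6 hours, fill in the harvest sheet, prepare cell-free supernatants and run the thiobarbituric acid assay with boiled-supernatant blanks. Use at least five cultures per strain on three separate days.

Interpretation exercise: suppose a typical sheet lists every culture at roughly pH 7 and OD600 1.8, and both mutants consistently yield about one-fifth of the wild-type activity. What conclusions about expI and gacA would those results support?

The assay detects unsaturated products released from polygalacturonate, so activity above the boiled blank reflects active lyase in the supernatant. A lower value could mean either fewer cells or less enzyme released per cell.

Slower growth deserves consideration because harvest occurs at a fixed time and lyase production depends on cell density. However, every culture starts at OD600 0.05 and reaches about 1.8, a little over five doublings. Cell number alone would explain the result only if the mutants were near 0.36, and minor differences along the growth curve are unlikely to produce a fivefold gap. The shared pH of about 7 likewise argues against differences in medium acidity altering enzyme production or stability.

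An effect of the replacement markers on neighbouring genes is possible, but similar losses at two separate loci fit the known functions of the deleted genes much better. ExpI makes the acyl-homoserine lactone signal that lowers production of the repressor RsmA, while GacA activates the RNA rsmB, which sequesters RsmA. Losing either should leave more RsmA free to repress exoenzyme transcripts. Complementation, or added signal for the expI mutant, would provide formal confirmation.

The results support the conclusion that expI and gacA are each needed for full extracellular pectate lyase activity under these conditions, with either deletion causing about an 80% loss that is not explained by growth. Neither is absolutely required, since some activity remains. The similar phenotypes are consistent with convergence on RsmA, but do not by themselves establish a shared pathway, its order or direct regulation of the lyase genes.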